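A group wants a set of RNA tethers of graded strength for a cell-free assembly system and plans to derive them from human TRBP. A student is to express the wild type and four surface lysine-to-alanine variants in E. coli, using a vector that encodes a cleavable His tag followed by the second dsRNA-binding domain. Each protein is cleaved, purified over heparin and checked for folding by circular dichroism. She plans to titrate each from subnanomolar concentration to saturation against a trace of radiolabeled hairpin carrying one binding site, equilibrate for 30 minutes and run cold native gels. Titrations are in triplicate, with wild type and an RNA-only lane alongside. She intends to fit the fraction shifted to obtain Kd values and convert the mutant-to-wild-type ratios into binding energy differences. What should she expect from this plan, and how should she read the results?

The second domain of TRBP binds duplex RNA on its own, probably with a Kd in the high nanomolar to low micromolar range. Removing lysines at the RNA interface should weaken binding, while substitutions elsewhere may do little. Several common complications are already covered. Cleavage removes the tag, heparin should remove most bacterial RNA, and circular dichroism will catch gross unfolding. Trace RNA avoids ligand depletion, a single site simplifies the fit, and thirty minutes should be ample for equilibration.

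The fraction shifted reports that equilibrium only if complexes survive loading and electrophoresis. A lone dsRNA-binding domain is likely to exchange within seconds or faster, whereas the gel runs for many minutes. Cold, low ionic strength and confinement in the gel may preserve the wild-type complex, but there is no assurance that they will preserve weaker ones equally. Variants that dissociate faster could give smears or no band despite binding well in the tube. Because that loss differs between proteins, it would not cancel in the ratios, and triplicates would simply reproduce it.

Serious loss of that kind would usually leave signs in her own gels, so she can look for trailing signal or a low plateau and withhold a precise value from any variant that shows them.

Where the bands are clean, would mutant and wild type be forming the same kind of complex? A ratio of Kd values gives the cost of a substitution only if they are. In a protein with several domains, weakening one could leave it free to make other contacts while another held the RNA. Her construct is a single domain with its tag removed, and the hairpin offers one site, so each titration should describe one protein binding one RNA.

She should go ahead as planned, expecting weaker binding where a lysine contacts RNA and little change elsewhere. She can read RT ln(Kd mutant/Kd wild type) as the cost of each substitution, about 1.3 kcal/mol per tenfold change, and choose her tethers from those values.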